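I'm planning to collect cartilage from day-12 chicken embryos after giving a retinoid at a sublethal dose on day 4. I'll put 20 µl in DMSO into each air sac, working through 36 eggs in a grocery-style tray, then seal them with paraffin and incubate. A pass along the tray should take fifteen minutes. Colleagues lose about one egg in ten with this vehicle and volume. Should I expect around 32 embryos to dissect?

You may get fewer. Your estimate borrows a survival rate for a given dose, while your plan adds a holding period after dosing. Until a fresh dose spreads out, whatever lies nearest can receive far more than the average, so survival figures may not carry over between ways of handling.

Your tray holds eggs on end, presumably with the drilled air sac at the top. A day-4 embryo rides on top of the yolk, which probably puts it right beneath the concentrated solvent. Laboratory experience is that a few minutes upright raises mortality, and your first egg would wait fifteen. I can't give a corrected yield, because the penalty hasn't been established, but you could run short of cartilage and wrongly blame the retinoid.

Replace the tray with a rack that holds eggs on their sides. Inject one, seal it and lay it down immediately, and only then pick up another. Keep them horizontal in the incubator too. Handled that way, vehicle losses of roughly 5–10% are a reasonable planning figure. Confirm it by candling a pilot of vehicle-injected and uninjected eggs before you order for the dissection.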